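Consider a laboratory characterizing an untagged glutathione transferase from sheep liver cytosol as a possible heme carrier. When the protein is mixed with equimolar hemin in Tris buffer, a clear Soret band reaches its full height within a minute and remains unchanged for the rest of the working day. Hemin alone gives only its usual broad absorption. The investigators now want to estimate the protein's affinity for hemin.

A binding titration is valid only if each mixture has settled before it is read. Some suspected carriers make this difficult. A TANGO2-family protein, for example, may show no Soret band for over four hours with ferric hemin, yet respond sooner and more strongly with 5 mM dithiothreitol. A missing or slowly growing band therefore warrants six hours of observation with and without reductant.

The transferase gives a complete, stable band within a minute, and the ligand of interest is hemin itself. The standard short titration is appropriate.

1. Prepare separate tubes of 10 µM protein, counted as subunits, in the same Tris buffer.
2. Add hemin freshly dissolved in DMSO to cover 0–30 µM, keeping the solvent concentration low and constant.
3. Make a hemin-only control at every concentration, since free hemin also absorbs in the Soret region. Include a protein-only control and a buffer blank.
4. Leave the tubes for ten minutes at 20 °C away from light, then scan from 300 to 600 nm.
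5. Correct all spectra for buffer, and subtract both controls from each mixture. Plot the remaining Soret absorbance, ΔA, against total hemin.
6. Fit ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P). Here P and H are the total protein and hemin concentrations, ΔAmax is the signal at saturation, and S = P + H + Kd.

The equation assumes one site per subunit, so check that the curve is consistent with this. Report Kd as apparent, because free hemin aggregates in water. If the curve has a very sharp corner, it gives only an upper limit on Kd, and the titration should be repeated with less protein.

Run a nonbinding protein identically, and confirm the result by tryptophan quenching corrected for light absorbed by heme. Showing that the transferase actually transports heme requires separate evidence from cells.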